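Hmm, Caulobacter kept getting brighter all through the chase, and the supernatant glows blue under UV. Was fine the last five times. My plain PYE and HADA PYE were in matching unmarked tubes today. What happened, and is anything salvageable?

You almost certainly chased with the HADA PYE. Carryover from poor washing is less likely to give steady brightening. To confirm, compare both tubes and the supernatant under UV against fresh PYE, which fluoresces a little itself.

This run won't work as a chase, though time zero is usable if the pulse was right, and the rest shows continuous labelling. If the culture is still growing exponentially, wash it three times in fresh PYE and start a new chase. That will follow uniformly labelled walls, so start over if you needed a short pulse.

Discard both tubes, and next time add HADA to a marked, foil-wrapped tube just before use.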